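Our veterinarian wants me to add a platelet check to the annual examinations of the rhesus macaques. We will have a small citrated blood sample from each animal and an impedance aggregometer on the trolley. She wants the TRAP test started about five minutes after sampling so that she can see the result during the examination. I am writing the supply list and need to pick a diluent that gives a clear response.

I would instinctively replace the calcium that citrate binds, but that pays off in rested blood. In human samples only five minutes old, calcium saline gives TRAP responses roughly 30% below their eventual level, while plain saline is already at full strength and appears better. I will provisionally choose 154 mM NaCl, reserving the addition of 3 mM CaCl₂ for tests at 30 to 120 minutes. The human evidence is thin and macaques may differ, so I will first run both diluents on several animals' split samples at five and 30 minutes and compare the paired differences.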